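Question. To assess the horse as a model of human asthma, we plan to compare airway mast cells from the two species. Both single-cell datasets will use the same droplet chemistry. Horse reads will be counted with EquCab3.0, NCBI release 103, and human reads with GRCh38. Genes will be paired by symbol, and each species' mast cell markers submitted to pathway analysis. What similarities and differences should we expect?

Model answer. Pairing by symbol assumes that a name means the same thing in two separately compiled references. Where one has given a gene another's name, a single mistake creates two false differences: the real gene seems lost, and its namesake seems gained. Software raises no warning, because the symbol is valid.

Markers such as MS4A2, FCER1A and GATA2 should agree. However, this horse annotation appears to list tryptase (TPSAB1/TPSB2) as RET. Horse mast cells will therefore probably seem to lack tryptase and to express a receptor tyrosine kinase strongly. Pathway results could shift accordingly, making the horse look a poorer model than it is.

Before pairing genes, rank the horse mast cell markers by fold change and translate any incongruous ones, beginning with RET. A product of roughly 275 residues, closely matching human tryptases and keeping their catalytic triad, indicates tryptase, whereas real RET has about 1,100. If that is the finding, correct the mapping before orthologue conversion and pathway analysis. Compare the entry with human TPSAB1 and TPSB2 together, since this evidence doesn't distinguish them.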